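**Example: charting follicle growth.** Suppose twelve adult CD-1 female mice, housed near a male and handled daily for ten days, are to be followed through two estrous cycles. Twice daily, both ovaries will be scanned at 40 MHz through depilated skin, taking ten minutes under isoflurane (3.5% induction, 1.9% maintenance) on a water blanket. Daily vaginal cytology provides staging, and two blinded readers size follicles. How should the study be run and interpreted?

I start with the follicle itself, whose growth and ovulation depend on gonadotropins. Could repeated anaesthesia change what I am charting? Anaesthetics and stress can blunt the proestrous LH surge, and a surge delayed by a day would matter in a four- or five-day cycle. But these are ten-minute exposures to a rapidly cleared agent, in warmed, habituated animals, with a male nearby to encourage regular cycling. I would expect occasional delays at most, and daily cytology would reveal any substantial disruption.

Next, the follicle has to become an image. At 40 MHz, resolution is roughly 40 micrometres axially and 80 to 100 laterally, with enough penetration to reach the ovaries from the flank. Fluid-filled follicles of about 300 to 500 micrometres should be measurable, while preantral and the smallest antral follicles will be missed. That limits the population I can describe, but preserves the growth leading to ovulation.

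Then the image becomes a diameter and a trajectory. An off-centre slice undersizes a follicle, neighbours can swap identities between scans, and one that disappears may have ovulated, regressed or become a corpus luteum. These errors could spoil individual tracks, but are much less likely to erase a cohort's growth over several hundred micrometres. Whole-ovary sweeps and size-class counts handle most of this.

I would run the study as planned, recording cytology during the handling period so each mouse has a baseline cycle length. I would scan at fixed times about twelve hours apart, avoiding the hours around lights-off when the surge occurs, and monitor temperature and weight. Readers should measure two perpendicular diameters in each follicle's widest plane. I would align the data on estrus, expecting large follicles to accumulate towards proestrus and drop abruptly at ovulation. With cycles remaining near baseline length, the curves can be read as a fair description of normal antral follicle growth.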